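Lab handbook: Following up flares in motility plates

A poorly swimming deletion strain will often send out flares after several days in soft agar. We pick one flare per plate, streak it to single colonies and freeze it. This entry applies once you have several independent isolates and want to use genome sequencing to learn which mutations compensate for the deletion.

Sequence wild-type edge isolates along with your flares.

1. Incubate and pick independent wild-type colonies identically, because soft agar can select faster spreading even in normal swimmers.
2. Sequence both unselected parents, so you can subtract inherited variants.
3. Set aside genes mutated in both backgrounds. They probably reflect adaptation to the plate, even if every flare carries a hit.
4. Group the remaining changes by pathway, because suppressors may scatter across related genes.
5. Rebuild candidates in the unselected mutant. Evidence for this approach is limited, and shared mutations may still contribute.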